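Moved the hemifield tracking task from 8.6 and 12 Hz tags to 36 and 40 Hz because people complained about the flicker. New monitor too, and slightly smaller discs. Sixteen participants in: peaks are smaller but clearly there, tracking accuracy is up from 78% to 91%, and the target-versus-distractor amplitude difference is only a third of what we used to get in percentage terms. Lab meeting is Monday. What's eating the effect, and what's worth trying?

My best bet is that the task has become too easy. At 91%, people may need much less selective attention to keep hold of the targets, perhaps because smaller discs crowd less and the flicker no longer disrupts tracking. The frequency change is a close second, and your data so far can't separate them.

- To test difficulty, staircase the speed to bring each person back to 75 to 80% correct. If the modulation returns, you can keep the comfortable tags.
- Faster tags weight the response towards early visual cortex, where attentional modulation tends to be weaker. Your old tags also sat in the alpha band, so attention-related alpha changes may have contributed. If frequency is responsible, try an intermediate pair, such as 20 and 24 Hz on a 120 Hz display, with photosensitivity screening since that range is provocative.
- Smaller peaks contain proportionally more noise, which dilutes a percentage difference. Recompute both datasets after correcting for the noise in neighbouring bins, ideally using a spatial filter such as RESS.
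- The monitor could be dropping frames or delivering less contrast. Clear peaks make gross failure unlikely, and a uniform amplitude loss wouldn't itself change a percentage, but spend ten minutes with a photodiode while the task runs. Turn off variable refresh and motion processing.

Before Monday, do the noise correction and photodiode check, and plot the old and new effects with confidence intervals, since a ratio based on sixteen people is imprecise. If trials vary in speed or close encounters, see whether the harder ones show more modulation.

At the meeting, propose pausing recruitment for a within-person pilot crossing old and new tags with easy and titrated speeds, keeping the new monitor and discs throughout. Six to eight people should give you a steer. If only the slow tags restore the effect and the intermediate pair disappoints, go back to them at reduced modulation depth to ease the complaints.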